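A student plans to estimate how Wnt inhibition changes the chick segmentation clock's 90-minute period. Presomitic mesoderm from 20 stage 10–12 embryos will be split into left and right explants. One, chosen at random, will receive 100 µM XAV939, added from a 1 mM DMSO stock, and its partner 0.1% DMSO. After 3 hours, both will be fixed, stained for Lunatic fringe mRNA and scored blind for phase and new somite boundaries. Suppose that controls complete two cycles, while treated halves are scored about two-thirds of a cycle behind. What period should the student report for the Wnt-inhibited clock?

The stock concentration is the detail that matters. Reaching 100 µM from a 1 mM stock is a tenfold dilution, so the treated explants will sit in 10% DMSO, while their partners receive 0.1%. That is a hundredfold difference in solvent, present only on the treated side.

It is also large enough to account for the result. Cultured tissues are usually kept at or below roughly 0.1–1% DMSO. At 10%, or about 1.4 M, it imposes a severe osmotic shock and disturbs membranes, the cytoskeleton and gene expression. Three hours of exposure could readily slow or stall the clock and damage the tissue, which would look like the predicted lag. One might also wonder whether 100 µM XAV939 is itself toxic, but this design cannot separate that from the much more obvious solvent insult. Random allocation and blind scoring do not help, because the extra DMSO always accompanies the drug.

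The arithmetic is simple enough. Controls complete two cycles in 180 minutes, and treated halves complete about one and one-third, giving an apparent period of 180 ÷ (4/3), or roughly 135 minutes. However, that figure describes tissue in XAV939 plus 10% DMSO, and it assumes steady slowing. A clock that ran for a while and then stopped could give the same endpoint.

The student should therefore report no period for the Wnt-inhibited clock from this experiment. It should be repeated with a more concentrated stock and identical solvent on both sides. For example, a 20 mM stock gives 0.5% DMSO at 100 µM, provided the compound stays dissolved. The student should confirm that vehicle controls keep their 90-minute rhythm, include lower drug doses, and check tissue viability and reduced expression of a Wnt target such as Axin2. If healthy explants then show the same lag, accumulating over time, about 135 minutes would be a reasonable estimate.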